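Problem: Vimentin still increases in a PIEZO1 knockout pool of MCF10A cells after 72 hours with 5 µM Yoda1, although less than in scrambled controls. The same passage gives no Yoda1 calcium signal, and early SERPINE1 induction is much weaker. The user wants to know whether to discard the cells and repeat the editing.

Keep them, since this alone does not show failed editing. Knockout often removes Yoda1's multi-day effects, but silencing a minutes-long calcium signal does not ensure that. Experience varies between laboratories, so quantify each marker yourself.

From at least three paired experiments, estimate log(Yoda1/vehicle) in knockout divided by log(Yoda1/vehicle) in controls, with a confidence interval. This gives the surviving share, provided controls respond strongly. Ascribe only the lost share to PIEZO1.

Then treat validated null clones. Disappearance there points to functional cells in your pool, while persistence supports off-target action.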